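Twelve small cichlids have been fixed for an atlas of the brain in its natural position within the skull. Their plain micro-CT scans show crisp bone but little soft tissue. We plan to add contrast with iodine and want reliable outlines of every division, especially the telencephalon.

Most people would immerse the heads intact, but follow the X-rays. Each lens concentrates iodine. The first lens along a ray strips out easily absorbed photons, so the second attenuates less than expected. Reconstruction spreads that deficit between them, darkening intervening brain by an amount still unmeasured.

Hence both lenses must go before staining. Make a small slit at each cornea's edge, cut the lens attachments and lift the lens away, keeping the eye cup in its socket. Leave the skull shut, as stain refreshed daily penetrates within days. Check your first scan for remaining streaks.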